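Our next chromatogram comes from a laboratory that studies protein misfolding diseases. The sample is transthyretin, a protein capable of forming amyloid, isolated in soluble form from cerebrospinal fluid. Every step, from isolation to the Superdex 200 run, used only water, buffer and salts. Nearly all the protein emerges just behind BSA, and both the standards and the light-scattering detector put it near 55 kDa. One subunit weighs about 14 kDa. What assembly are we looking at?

Some of you will remember that prions can fool us at this very position. Treat them with detergent, run them without it, and large particles apparently hang on the resin until the trailing micelles wash them loose. The detector may then be weighing mostly micelles. That is why prion size labels need evidence from outside the column, such as sedimentation against standards. In late-disease brain, the protease-resistant particles mostly weigh hundreds to thousands of kilodaltons, although small oligomers can be the majority in early infection or after amplification in a tube. Not every laboratory sees the same thing, so check your own preparation if you ever do that work.

Now look at what went into today's sample: protein, water, buffer and salts. With no detergent, there are no micelles to release stuck material or to scatter light. We can take the measurements at face value.

So divide 55 by 14, and you get about four. Write down that the protein is a tetramer, state your standards and buffer, and move on.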